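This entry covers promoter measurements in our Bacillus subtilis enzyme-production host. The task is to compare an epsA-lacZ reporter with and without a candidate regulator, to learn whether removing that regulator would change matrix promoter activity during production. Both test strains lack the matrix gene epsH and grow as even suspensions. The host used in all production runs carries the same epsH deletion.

A matrix deletion needs extra scrutiny when the mutant is meant to represent a normal biofilm. In Vibrio fischeri ES114 held static in calcium-supplemented LBS, deleting litR roughly doubles sypA reporter activity in a sypQ mutant but does little in the intact background. For questions about normal biofilms, one therefore compares both backgrounds and includes the attached cells in the lysate.

Here the production host itself lacks epsH. The test strains are the cells we want to understand, so the standard assay applies.

1. Grow at least three independent cultures each of the reporter host and its regulator mutant. Independent cultures show how much the result varies.
2. Include a promoterless reporter in the same host. This measures activity that does not come from the epsA promoter.
3. Match the medium, temperature and aeration to production, and sample at the same growth stage. Regulation can change with any of these.
4. Mix each culture and read its OD600, diluting into the instrument's linear range. Density is a suitable measure of biomass because these cells suspend evenly.
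5. Pellet a known volume, resuspend it in assay buffer and lyse with lysozyme. Treat all samples alike so that the substrate has equal access to the enzyme.
6. Add ONPG, time the reaction and stop it with sodium carbonate while color is still developing linearly. Spin out debris, which scatters light, and read A420 against a reagent blank.
7. Calculate activity as 1000 × A420 / (minutes × milliliters of culture assayed × OD600). This corrects for reaction time and the amount of cells.
8. Subtract the promoterless value and divide the regulator mutant's activity by the host's. Subtracting first keeps background from shrinking the fold change.

Report that ratio and its spread as the regulator's effect in the epsH deletion host, and use it in deciding whether to modify the production strain.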